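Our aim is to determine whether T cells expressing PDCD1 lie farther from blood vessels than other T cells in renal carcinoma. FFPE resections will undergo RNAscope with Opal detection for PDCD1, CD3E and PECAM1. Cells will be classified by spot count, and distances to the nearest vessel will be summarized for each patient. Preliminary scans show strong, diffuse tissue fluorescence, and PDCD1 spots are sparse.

The distances depend on correct cell labels, so we will analyze sections given an alkaline peroxide photobleach after AMP3 and before any HRP reagent or fluorophore. Assembled amplification trees remain detectable after this treatment. Bleaching during pretreatment impairs staining and could shift weakly expressing cells into the PDCD1-negative group, distorting the comparison.

Because later bleaching is not proven lossless, we will first require preserved PPIB counts, reduced background and blank dapB against identically imaged, unbleached neighboring sections. If counts decline, we will shorten the treatment before staining the cohort.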